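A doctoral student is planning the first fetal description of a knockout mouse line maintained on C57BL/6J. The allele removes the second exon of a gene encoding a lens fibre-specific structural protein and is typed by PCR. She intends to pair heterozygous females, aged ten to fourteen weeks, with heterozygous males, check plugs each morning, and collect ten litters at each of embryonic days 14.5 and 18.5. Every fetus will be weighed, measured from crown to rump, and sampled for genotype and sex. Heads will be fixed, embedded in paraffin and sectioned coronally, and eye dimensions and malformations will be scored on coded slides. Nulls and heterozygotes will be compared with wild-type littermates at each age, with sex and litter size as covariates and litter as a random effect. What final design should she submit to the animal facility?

Ten litters should give roughly seventy to eighty fetuses at each age, including about eighteen nulls and as many wild types. That is reasonable for a first description of eye size and common defects, though thin for rare ones. Loss of nulls before collection is unlikely for a protein confined to lens fibres, and genotype ratios would expose a large deficit. Differences in conception time and maternal condition are handled by the littermate comparison and litter effect. Both ages follow primary fibre elongation, so they are informative, although normal fetal lenses would not exclude a postnatal cataract.

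Paraffin processing can crack the lens and mimic fibre damage. Fetal lenses are softer than adult ones, however, and coded slides with identically processed controls should keep this from becoming a false phenotype.

The more serious risk comes from the strain. C57BL/6J mice spontaneously develop small or absent eyes and incomplete separation of lens from cornea, more often in females and on the right. The frequency in this colony is uncertain, but even a few percent could put two affected fetuses among the nulls and none among the wild types by chance. In a lens knockout, that would look persuasively like incomplete penetrance, and one tiny eye could also distort a group mean. Blinding cannot prevent such clustering, and although sex is already recorded, the plan does not explicitly preserve side.

She should submit the crosses, ages and twenty litters as planned, adding only that heads be marked for orientation so that right and left eyes are scored and reported separately by sex and genotype. Occasional, mainly right-sided defects in females should then be read as probable background, while consistent bilateral lens changes concentrated in nulls would support an effect of the allele.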